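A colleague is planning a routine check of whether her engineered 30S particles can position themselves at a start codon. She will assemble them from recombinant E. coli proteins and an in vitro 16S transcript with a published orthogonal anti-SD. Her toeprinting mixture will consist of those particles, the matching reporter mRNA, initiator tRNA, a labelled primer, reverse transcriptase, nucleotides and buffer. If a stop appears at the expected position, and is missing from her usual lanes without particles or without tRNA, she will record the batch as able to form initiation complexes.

Her reading is sound. The reason to pause over a borrowed orthogonal pair is that it is often asked to distinguish new subunits from wild-type ones in the same PURE reaction. There, laboratories disagree about how silent the reporter is, with wild-type output running from undetectable to around 10% of normal, and the pair needs testing against native ribosomes before a signal can be assigned.

Her ingredient list removes that ambiguity. The particles come from a synthetic transcript and recombinant proteins, and nothing else in the mixture supplies ribosomes. Any small subunit that blocks reverse transcriptase at the start site is therefore one she has built. This holds whether it finds the site through the orthogonal SD or binds the leader without SD pairing, since her claim is only that the particles form a complex there.

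Her customary lanes already distinguish a true toeprint from a stop caused by RNA structure. She should run the gel as designed with the published pair, and pass the batch on a particle- and tRNA-dependent band at the expected position.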